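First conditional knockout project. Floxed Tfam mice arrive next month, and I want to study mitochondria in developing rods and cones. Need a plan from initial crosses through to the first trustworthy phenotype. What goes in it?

I would use the 219-kb BAC-Crx-Cre, which deletes early in rod and cone precursors, and allow about nine months. It also reaches some other retinal cells, notably bipolars. Avoid the 12-kb promoter Crx-Cre, which also deletes in the retinal pigment epithelium (RPE) and parts of the brain. Those tissues need Tfam too, so you could get stunted pups and retinal defects that do not originate in photoreceptors. Rhodopsin-iCre75 is better for maintenance of mature rods, while Six3-Cre gives earlier deletion at the cost of affecting the whole neural retina.

- Before the mice arrive, confirm protocol approval, check the Cre construct with the supplier, order that line and an Ai14 reporter, and set up PCRs for Cre and the wild-type, floxed and deleted alleles. Screen all founders for rd1 and rd8, which cause retinal disease themselves.
- Cross Cre to Tfam flox/flox, and separately to Ai14 to check the recombination pattern at P0 and P14. The RPE should be unlabelled.
- At about three months, cross Cre-positive flox/+ offspring to flox/flox. A quarter of the pups will be knockouts. Use Cre-negative littermates as controls, and Cre-positive heterozygotes to flag Cre or dosage effects. Budget 10 to 12 cages, and test ear DNA for germline deletion.
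- Collect about six mice per genotype, from at least three litters, at P7, P14, P21 and eight weeks. Fix one eye for an hour in 4% PFA and freeze the other retina.
- Confirm the knockout with TFAM protein, qPCR of mitochondrial against nuclear DNA, and MT-CO1 staining in inner segments. Undeleted cells will dilute changes in whole retina.
- Count photoreceptor rows, blinded, at fixed distances from the optic nerve, and stain for rhodopsin, cone arrestin and TOMM20. Add dark- and light-adapted ERGs from P21.

The other main trap is the lag after deletion. Existing mitochondrial DNA and respiratory proteins can take weeks to run down, so a normal P14 retina does not show that development is independent of respiration. If depletion comes too late, move to Six3-Cre. TOMM20 can also stay bright in failing mitochondria, so read it alongside MT-CO1.

I would trust a phenotype that follows measurable depletion, is absent in Cre-only mice and repeats across litters, counting each mouse as one sample. If knockouts grow poorly or have retinal whorls, first check for deletion outside the neural retina.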